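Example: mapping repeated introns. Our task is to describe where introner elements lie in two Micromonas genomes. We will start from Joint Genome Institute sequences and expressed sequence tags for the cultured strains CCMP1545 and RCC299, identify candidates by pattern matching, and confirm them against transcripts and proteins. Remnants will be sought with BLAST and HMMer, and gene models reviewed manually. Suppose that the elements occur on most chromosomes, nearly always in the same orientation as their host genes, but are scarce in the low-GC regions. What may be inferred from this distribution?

Each Micromonas genome holds roughly 21 Mb and 10,000 genes, so a family spread over most chromosomes represents many separate insertions. One concern is that these arose in culture. A few decades at up to one division a day allows roughly 10,000 generations. At a rough rate of 10⁻⁹ substitutions per base per generation, a lineage would collect about 200 point mutations, and intron gains are ordinarily far rarer. Producing hundreds or thousands of elements would require an extraordinary burst, leaving nearly identical copies. Any degenerate remnants would point to much greater age, since even 1% divergence takes around ten million generations at that rate. A laboratory origin is therefore unlikely, although two isolates cannot establish frequencies in the wild.

Another concern is that the search creates the pattern, because transcript confirmation favours expressed, correctly oriented introns. However, BLAST searches both strands and needs no expression, so reversed or unexpressed relatives remain detectable. The low-GC regions, roughly 1–2 Mb, would hold about 50–100 of every 1,000 uniformly placed elements. A severalfold shortage would require most copies there to be missed. These regions contain transcribed genes, and their modest compositional difference should not conceal recognizable repeats of 100–200 bases.

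The distribution can therefore be taken as real in whichever strain carries the elements, with each genome reported separately. It supports a repeat family that has spread widely as introns, with its insertion or survival tied to host gene orientation, and that has entered or persisted less readily in the low-GC regions. The orientation fits propagation linked to transcription or splicing, but also fits DNA insertion followed by loss of reversed copies that cannot be spliced. Likewise, the regional scarcity could reflect target sequences, chromatin, recombination or a separate history. The map establishes these biases without choosing among their mechanisms.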